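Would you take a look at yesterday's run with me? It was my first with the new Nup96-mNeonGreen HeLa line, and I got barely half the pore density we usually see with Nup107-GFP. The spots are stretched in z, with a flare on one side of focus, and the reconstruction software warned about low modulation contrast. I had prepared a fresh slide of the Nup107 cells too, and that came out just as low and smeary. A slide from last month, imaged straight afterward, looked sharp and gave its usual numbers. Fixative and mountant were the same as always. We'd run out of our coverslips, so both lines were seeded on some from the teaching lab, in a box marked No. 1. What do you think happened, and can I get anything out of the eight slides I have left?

The coverslips are the likeliest cause. No. 1 glass is about 0.13 to 0.16 mm thick, while the objective expects 0.17 mm. Spherical aberration explains the one-sided flare, weak modulation and missed pores. Both fresh preparations failed while the old slide worked, so the microscope is fine and there's no reason yet to blame Nup96.

The eight slides may well be usable. Work on one first:

- If the objective has a correction collar, start near 0.15 mm and adjust until spots look symmetrical in XZ. Measuring a spare coverslip with a micrometer gives a better starting point.
- With an oil lens, you can also try higher-index oils in steps of 0.002, cleaning between them. Go the other way if the flare worsens.
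- If you use a hardening mountant, let it cure fully, as last month's slide has. Incomplete curing is my second suspect.

Test the correction on the fresh Nup107 slide. If the warning clears and its usual density returns, image the rest that way. Otherwise, keep them for confocal checks of localization and expression, and reseed both lines on No. 1.5H coverslips. Leave out yesterday's counts either way, since reprocessing won't restore lost modulation, and reset the collar when you finish.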